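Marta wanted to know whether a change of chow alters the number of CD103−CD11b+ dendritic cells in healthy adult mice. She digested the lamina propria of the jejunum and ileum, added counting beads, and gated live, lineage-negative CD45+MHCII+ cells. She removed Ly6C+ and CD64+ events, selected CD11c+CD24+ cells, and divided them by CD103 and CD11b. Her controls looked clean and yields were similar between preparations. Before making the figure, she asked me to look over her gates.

Keep the gates as they are and compare the two diets using the bead-corrected counts.

This strategy does run into trouble in the colon. There, about 30% of the CD64−CD24+CD103−CD11b+ gate expresses CD14, and that portion mixes true CD26+ dendritic cells with CD26− atypical macrophages. The macrophages lack CD64, F4/80, CD88 and CX3CR1, so ordinary exclusion gates let them through. Dumping CD14 would remove the dendritic cells beside them, which is why colon samples need CD14 plotted against CD26.

Marta's cells came from jejunum and ileum. Both CD14+ populations are essentially absent from the small intestine of healthy adult mice, so her CD64 exclusion is adequate. She has no reason to stain more animals, apply a correction or rename the population.

For each mouse, she should divide the gated events by the bead events and multiply by the number of beads added, scaling up for the share of the digest she stained. She can then plot one value per animal and report these as recovered CD103−CD11b+ dendritic cells.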